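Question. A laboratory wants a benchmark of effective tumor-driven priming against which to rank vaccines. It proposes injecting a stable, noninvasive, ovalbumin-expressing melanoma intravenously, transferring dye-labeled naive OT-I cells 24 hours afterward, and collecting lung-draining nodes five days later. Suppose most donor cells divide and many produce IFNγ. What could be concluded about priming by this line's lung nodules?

Model answer. The observation begins almost as soon as the experimental system has been assembled. Whenever assembly supplies a stimulus of its own, an early response may be credited to the thing installed when it belongs to the act of installing it.

The T cells here arrive amid freshly injected, dying tumor cells, which probably activate antigen-presenting cells. The result would show that the donors can become effectors, but could greatly overstate what nodules achieve. It might also invite the false explanation that this line primes well because it neither progresses nor invades.

Within a week of seeding, small melanoma nodules can still provide ample antigen for activation while generating few IFNγ producers. This occurs in tumor-free nodes and with stable tumors, so neither invasion nor progressive growth is required. Findings vary among laboratories, and the benchmark therefore needs testing directly.

The laboratory should compare transfers on days 1, 7 and 14, including unchallenged recipients. For each, it should measure CD69 after 24 hours and, in separate mice, dye dilution and IFNγ after five days, restimulating with peptide for five hours. Preserved CD69 and division with little IFNγ in the later groups would suggest incomplete differentiation. The day 1 group should then be labeled only as a positive control.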